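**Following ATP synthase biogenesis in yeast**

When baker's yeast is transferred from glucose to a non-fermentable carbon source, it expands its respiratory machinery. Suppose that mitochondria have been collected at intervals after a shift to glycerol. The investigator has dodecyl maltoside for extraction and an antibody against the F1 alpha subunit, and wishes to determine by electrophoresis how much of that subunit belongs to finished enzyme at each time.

F1 broken from a finished enzyme looks much like F1 awaiting assembly. The separation must therefore avoid creating it. Coomassie G-250, the charge carrier in customary blue-native gels, can cause such breakage, and changing the extraction detergent does not remove that risk.

The method of choice is high-resolution clear-native PAGE. Titrate dodecyl maltoside, starting from 1–2.5 g per gram of protein, and apply one ratio throughout the time course. Mix cleared extracts with glycerol and Ponceau S, then separate them at 4°C on a 3–12% gradient. In place of Coomassie, the cathode buffer carries 0.05% sodium deoxycholate and 0.02% dodecyl maltoside, whose mixed micelles make the proteins negatively charged. Keep the front on the gel so that free subunits are counted. After immunoblotting, calculate this semi-quantitative index:

Assembled fraction = alpha signal in holoenzyme ÷ alpha signal in the entire lane.

Dye-induced dissociation is partial, inconsistent and only qualitatively described. To learn whether a given yeast preparation is susceptible, divide an extract between the two methods and look for F1 unique to the blue gel.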